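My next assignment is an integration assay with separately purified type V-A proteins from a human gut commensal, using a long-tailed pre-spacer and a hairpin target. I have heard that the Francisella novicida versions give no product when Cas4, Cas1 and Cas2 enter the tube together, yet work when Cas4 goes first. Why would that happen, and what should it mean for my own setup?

The immediate cause is clear: Cas1 stops Cas4 from cutting the 3′ tails, so no suitably shortened DNA becomes available. How it does so is unsettled. Cas1 may bind and inhibit Cas4, or it may shield the DNA. I cannot call Cas1 a universal obstacle either, since Cas4 still selects PAMs alongside it inside E. coli.

Happily, I need not choose an explanation. Under either one, cutting can proceed while Cas1 is absent. That makes Cas4 first the best bet for my orthologues, though I must check that they share the inhibition.

I will compare cleavage by Cas4 alone with cleavage across a Cas1 dilution series, and run sequential and all-at-once integrations alongside. Cutting that persists with Cas1, or needs it, would let me combine them. No cutting anywhere would send me to the Cas4 dose, reductant and preparation.

Bands might reflect ragged trimming, so any claim of PAM removal waits for junction sequencing. My starting protocol is 5 µM Cas4 with pre-spacer for 30 minutes at 18 °C, followed by Cas1, Cas2 and hairpin.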